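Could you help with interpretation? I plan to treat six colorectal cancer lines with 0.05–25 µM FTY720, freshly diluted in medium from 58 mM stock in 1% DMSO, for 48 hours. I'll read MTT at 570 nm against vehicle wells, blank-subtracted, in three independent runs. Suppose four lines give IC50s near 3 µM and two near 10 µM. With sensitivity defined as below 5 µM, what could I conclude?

At your highest dose, the cells receive stock diluted about 2,300-fold, so a stock containing 1% DMSO exposes them to roughly 0.0004%. Even neat DMSO stock would give only 0.04%. Solvent effects over 48 hours generally need several tenths of a percent or more, and exposure near your IC50s is lower still. With vehicle wells as the reference, DMSO won't explain the split.

Over the following hours, the cells accumulate this lipophilic drug and may slow their metabolism, stop dividing or die. When MTT arrives, all three responses yield less formazan, so a stressed survivor can read as partly lost. That limits claims about killing, but doesn't undermine sensitivity defined by this assay. Your estimates would also need to shift about 1.7-fold upwards or twofold downwards to cross the cutoff, so neither group is borderline if the runs agree.

You could conclude that FTY720 reduces MTT-measured viability in all six lines, with four sensitive and two not meeting your definition. Those two are about threefold less sensitive, although they still respond. This applies to 48 hours in your culture conditions and does not by itself establish cell death or a mechanism.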